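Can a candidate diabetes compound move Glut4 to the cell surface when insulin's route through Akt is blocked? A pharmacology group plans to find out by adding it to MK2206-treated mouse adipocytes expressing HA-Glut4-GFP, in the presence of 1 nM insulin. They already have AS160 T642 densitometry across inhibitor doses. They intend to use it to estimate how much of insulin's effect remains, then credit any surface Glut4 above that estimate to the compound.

The observed surface signal is the sum of basal Glut4, insulin's surviving effect and whatever the compound adds. Thus:

Compound effect = observed − basal − f × uninhibited insulin response.

Any overestimate of the surviving fraction f is subtracted directly from the compound's effect. Densitometry invites that error, because MK2206 can bring f to zero while leaving T642 well phosphorylated. Even a discounted band value could hide a useful compound, and erasing the band would mean overdosing.

So obtain f from background-corrected HA/GFP in unpermeabilized cells:

f = (insulin plus inhibitor − inhibitor only) / (insulin plus vehicle − vehicle only).

Titrate from 0.01 to 10 µM and adopt the lowest dose with f within a predefined 0.05–0.10 of zero, probably near 1 µM. Confirm that inhibitor-resistant Akt2-W80A restores insulin's full response there. Then test the compound, using the measured f and taking inhibitor-only cells as basal.

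A positive effect shows that the compound overcomes this block. It does not prove Akt independence, since some Akt signaling may continue. Laboratories differ on how far phosphorylation and translocation diverge, so compare your measured f with the densitometry.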